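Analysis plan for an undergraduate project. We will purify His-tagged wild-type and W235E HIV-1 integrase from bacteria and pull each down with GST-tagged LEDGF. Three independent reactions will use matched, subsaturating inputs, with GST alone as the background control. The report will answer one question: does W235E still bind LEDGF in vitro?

For each replicate, we will subtract the GST background, divide bound integrase by its input, and express W235E as a fraction of wild type.

An INI1 pull-down would be needed if retained LEDGF binding were offered as evidence that a mutation removes only RNA binding, since W235E loses both TAR RNA and INI1. Our question concerns LEDGF itself, which this assay measures directly, and no claim of selectivity follows. We will therefore run the pull-down as designed and report the mean ratio with its spread.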